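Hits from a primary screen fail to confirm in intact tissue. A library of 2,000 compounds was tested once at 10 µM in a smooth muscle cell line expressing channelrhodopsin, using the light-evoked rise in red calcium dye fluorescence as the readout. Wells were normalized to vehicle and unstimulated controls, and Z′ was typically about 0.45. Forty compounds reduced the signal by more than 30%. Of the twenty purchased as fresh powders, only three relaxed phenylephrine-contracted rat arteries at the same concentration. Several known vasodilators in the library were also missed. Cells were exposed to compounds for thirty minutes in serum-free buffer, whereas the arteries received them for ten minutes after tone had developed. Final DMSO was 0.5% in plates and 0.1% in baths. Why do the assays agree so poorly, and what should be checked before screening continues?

The likeliest reason is that the assays test different biology. In dim light, channelrhodopsin raises calcium through depolarization and largely L-type entry, whereas phenylephrine also uses store release and calcium sensitization through Rho kinase and PKC. The screen can therefore miss alpha blockers, Rho kinase inhibitors and dilators acting through endothelium or cyclic nucleotides. Check which known dilators were missed: those classes are expected, but missing verapamil or amlodipine means the assay itself is failing. In that case suspect excessive light, which in arteries apparently admits enough calcium through channelrhodopsin itself to mask L-type block.

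The quickest discriminating experiment is to retest the twenty fresh powders in cells, with triplicate concentration curves against both light and KCl. Alongside the biological mismatch, it separates three contributors:

- Compounds that no longer inhibit were probably noise or library impurities. With Z′ at 0.45 and similar control variances, 30% inhibition is only about three standard deviations. Inspect plate maps for edge effects and drift, and screen in duplicate.
- Compounds that inhibit only the light response probably absorb blue light or interfere with channelrhodopsin. Dye quenching and toxicity can suppress both responses, so add ionomycin and viability counterscreens, and inspect baseline fluorescence.
- Clean inhibitors of both may need longer in tissue. Preincubate arteries for thirty minutes and test against both 60 mM KCl and phenylephrine, with vehicle time controls. Activity against KCl alone supports the pathway mismatch, while newly appearing phenylephrine inhibition points to exposure time or order of addition.

DMSO is a lesser suspect because wells were normalized to vehicle, but run a tolerance curve and use 0.1% if possible.

Before resuming, run light intensity curves with and without a saturating, photostable L-type blocker such as verapamil, since your line may differ from arteries. Stay where the blocker essentially abolishes the signal, even if that is well below maximal. Dimmer light also limits alkalinization from proton flow through channelrhodopsin. If no intensity gives a blockable signal, check the KCl response, since cultured smooth muscle often loses L-type channels. Include that blocker on every plate, and aim for Z′ above 0.5. If you want calcium entry inhibitors, keep the screen and confirm in KCl-contracted arteries. If you want vasodilators generally, move to an agonist-driven contraction readout.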